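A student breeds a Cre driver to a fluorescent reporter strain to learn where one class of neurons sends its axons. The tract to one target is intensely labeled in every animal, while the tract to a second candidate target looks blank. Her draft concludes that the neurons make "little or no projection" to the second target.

Question 1: Does the intense tract prove that her labeling was sensitive enough?

Answer: No. A reporter can reveal thick bundles and completely miss fine, dispersed axons from the same population.

Question 2: Which experiment should precede her conclusion?

Answer: She should inject a strong Cre-dependent viral label of another color on one side, sampling several source areas and including large injections.

Question 3: Where should she then look?

Answer: She should search serial sections through the second target as well as its tract, since branches may show up even when the tract seems empty.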